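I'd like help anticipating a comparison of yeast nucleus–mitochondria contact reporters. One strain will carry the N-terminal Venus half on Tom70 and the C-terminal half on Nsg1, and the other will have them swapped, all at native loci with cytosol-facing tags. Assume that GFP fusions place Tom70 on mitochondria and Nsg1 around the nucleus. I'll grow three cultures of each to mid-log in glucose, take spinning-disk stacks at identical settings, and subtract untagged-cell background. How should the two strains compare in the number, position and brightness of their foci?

I'll begin with what makes the light. Neither Venus half fluoresces alone, so a focus needs Tom70 and Nsg1 close enough for their cytosolic tags to fold together, which means membranes within a few tens of nanometres. Swapping the halves changes neither the proteins' locations nor that reach. Each fluorophore also uses one of each partner, so the scarcer protein sets the same ceiling in both strains.

Could the halves meet somewhere else? The nuclear envelope is continuous with the peripheral endoplasmic reticulum, which also touches mitochondria, so stray Nsg1 could give misleading foci. For those to dominate, I'd need a substantial peripheral pool, yet the GFP fusion places Nsg1 around the nucleus. Essentially irreversible assembly could accumulate signal from a small pool, so I allow for an occasional peripheral spot. If there were no nuclear contacts at all, I'd see little signal, or only such scattered spots, with no preference for the nuclear rim. Swapping would not distinguish these, but a nuclear marker would show their position directly.

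I also wonder whether the two fragments affect their hosts differently. They differ in size and folding, so fusion stability and complementation efficiency may differ. That could plausibly change brightness by something like twofold, as a rough estimate, and push faint foci below threshold. Relocating the signal would require actual mistargeting, which I have little reason to expect when both proteins tolerate GFP.

So I expect the two strains to look much alike, with a small number of discrete foci or short patches, roughly one to a few per positive cell, where mitochondria meet the nuclear rim. Number and position should agree closely, and brightness should be of the same order without necessarily matching. I would read a modest intensity difference as a property of the tags and use the brighter arrangement for later work.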